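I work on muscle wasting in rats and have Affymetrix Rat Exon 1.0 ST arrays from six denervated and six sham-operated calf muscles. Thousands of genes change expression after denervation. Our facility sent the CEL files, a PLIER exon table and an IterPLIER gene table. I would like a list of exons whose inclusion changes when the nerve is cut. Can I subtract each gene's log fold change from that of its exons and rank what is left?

That ranking would report false skipping in the genes denervation induces and false inclusion in those it represses. IterPLIER tends to give larger changes than PLIER gives for the same gene's exons, so subtraction overcorrects. Stricter p-values will not help.

Return to the CEL files and run `apt-probeset-summarize -a rma` twice, with core probesets (`-s`) for exons and core meta-probesets (`-m`) for genes. The output is already log2. Add `-a dabg` with antigenomic background probes to the exon run, and call an exon present in a group if p < 0.05 in at least three of its six rats. Keep uniquely hybridizing exons present in either group, within genes with at least half their exons present in each. Test exon minus gene signal between groups. The group difference is the splicing index.

The bias is known from human arrays, so check your rat data by plotting the index against gene log fold change. The correlation should be near zero. Confirm candidates by RT-PCR, because removing this bias does not prove any single event.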